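Deleting an inhibitory receptor subunit is meant to reveal what overactive neurons do. In the adult mouse hypothalamus, those neurons can die over the following weeks, probably from overexcitation, so a supposed signalling effect may really be a lesion.

Sorbitol is meant to stress yeast without killing them. Combined with mating pheromone, it kills many, for unknown reasons, and their silence makes two signalling pathways look incompatible. In each case, unplanned death passes for a precise effect.

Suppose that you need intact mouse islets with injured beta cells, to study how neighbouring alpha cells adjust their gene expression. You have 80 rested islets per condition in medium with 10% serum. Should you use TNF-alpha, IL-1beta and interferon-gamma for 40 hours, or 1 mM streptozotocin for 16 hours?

Both options assume that an injury stays within its target. When it reaches the cells being studied, their decline looks like a response. Here the neighbours are at risk, as the neurons and yeast were, and their own injury would be called adaptation to beta-cell loss.

Choose streptozotocin, because the cytokines kill both beta and non-beta cells. Its margin is slim, though: 1 mM is selective, but 1.5 mM kills almost the entire islet.

1. Test vehicle and 0.5, 1.0 and 1.5 mM fresh drug for 16 hours.
2. Combine dispersed islets with shed cells, and run flow cytometry with beta-cell and viability markers.
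3. Accept a dose only if living beta cells decline while living non-beta cells, as a percentage of all cells, match vehicle.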